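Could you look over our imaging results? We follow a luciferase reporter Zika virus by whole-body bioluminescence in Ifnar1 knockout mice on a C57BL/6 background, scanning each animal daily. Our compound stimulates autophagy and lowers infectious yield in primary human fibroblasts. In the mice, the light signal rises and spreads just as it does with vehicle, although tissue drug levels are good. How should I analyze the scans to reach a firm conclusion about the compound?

Normally you would fit a mixed model to log photon flux and read overlapping curves as lack of efficacy. The trouble is that every scan comes from an animal unable to sense type I interferon. An autophagy drug may need that signal, and no imaging analysis can recover an effect the host could not produce.

Start by growing marrow macrophages from your knockouts and from wild-type C57BL/6 mice. Give infected cultures vehicle or a concentration of compound that spares viability. Read infectious titer and viral RNA, since a host-directed drug can alter luciferase output. Zika grows poorly in wild-type mouse cells, so verify that their vehicle titers sit well above the detection limit.

Within each genotype, subtract mean treated log10 titer from mean vehicle log10 titer, and test the interaction by two-way ANOVA. Similar, clear reductions strengthen your negative conclusion. A reduction in wild-type cells alone means the scans cannot settle the matter.

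There is little precedent here, so confirm a difference with a receptor-blocking antibody, which you can also try in your human fibroblasts.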